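Why shouldn't we turn everything up to full? Consider biochemists who break bacteria with ultrasound to obtain an extract that makes protein. At twice the best energy, the extract makes less, possibly because harsh breakage releases interfering debris. A warm incubation and another spin recover some activity.

Or consider dental researchers testing a coating that guides enamel regrowth. Slowly depositing artificial saliva allows aligned crystals to form over about six days. A strongly supersaturated solution leaves a jumble, probably because mineral precipitates without guidance. Both groups get less of what they want by pressing harder for it.

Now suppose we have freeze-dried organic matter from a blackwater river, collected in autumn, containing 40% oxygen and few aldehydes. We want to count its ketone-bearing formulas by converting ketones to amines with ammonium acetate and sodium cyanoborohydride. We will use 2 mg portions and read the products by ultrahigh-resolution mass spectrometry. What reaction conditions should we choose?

We too have a dial, and experience elsewhere warns that useful output may peak partway along it. Our reagent dose stands where ultrasound energy and supersaturation stood, and our amines where protein and ordered enamel stood. Turn it too far and we undercount the ketones. I can't tell you why, because the cause here is unknown, and I have no rescue step to offer as the biochemists do.

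What we know is that river material labels well at 10 equivalents of ammonium and 2 of hydride per oxygen. Five times more roughly halves the nitrogen-containing signal, leaving it close to that from five times less. Our portion contains 0.05 mmol of oxygen, so add 0.5 mmol of ammonium acetate in 1 mL of anhydrous methanol under argon, then 0.1 mmol of cyanoborohydride after 30 minutes. Stir for 48 hours, with lower doses, higher doses and reagent-free controls alongside. To raise conversion beyond the best dose, wait a week and accept poorer carbon recovery.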